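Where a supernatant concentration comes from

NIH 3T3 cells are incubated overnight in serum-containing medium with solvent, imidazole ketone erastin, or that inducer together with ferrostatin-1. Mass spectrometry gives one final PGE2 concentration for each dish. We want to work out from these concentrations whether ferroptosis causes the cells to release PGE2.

Begin with dishes where production dominates the concentration. Let b be basal output, a the fold effect of induction, s the fraction of basal output remaining under ferrostatin-1, and r any additional inhibitor effect during induction. Then:

- Vehicle gives V = b.
- Induction gives I = ba.
- Inhibitor alone gives F = bs.
- Co-treatment gives IF = basr.

Apparent rescue, IF = V, requires only asr = 1. That holds when s = 1/a and r = 1, with induction entirely unblocked. Since s can fall below one in mouse fibroblasts, we must measure F.

Dividing cancels s, giving r = (IF/F)/(I/V). Its logarithm is the interaction in a two-way ANOVA on log concentrations. Provided F is quantifiable, an IF/F near one, with r's confidence interval below one, supports rescue. An r near one leaves dependence unresolved.

More generally, concentration equals medium background plus production minus consumption. Death can raise it just by reducing consumption. We therefore incubate matched cell-free medium, M, and require both I > V and I > M before claiming net release.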